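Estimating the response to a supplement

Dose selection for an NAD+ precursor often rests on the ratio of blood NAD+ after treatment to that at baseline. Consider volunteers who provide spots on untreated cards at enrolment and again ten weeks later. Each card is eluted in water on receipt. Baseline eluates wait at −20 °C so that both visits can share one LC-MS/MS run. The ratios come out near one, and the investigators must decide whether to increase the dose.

These ratios cannot justify a higher dose. Sharing a run controls instrument variation, but the baseline eluates may have gained NAD+ while frozen. Other things being equal, observed ratio = true ratio / baseline storage fold change. A doubling in storage, which is plausible, would erase a genuine doubling.

The gain is too inconsistent to correct. Re-extract spare spots with validated storage, or repeat the comparison, preferably using guanidinium-coated cards and adding two volumes of acetonitrile to each eluate before freezing. Since the time course is unknown, confirm that ten-week aliquots remain within 15% of their starting concentration in either direction.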